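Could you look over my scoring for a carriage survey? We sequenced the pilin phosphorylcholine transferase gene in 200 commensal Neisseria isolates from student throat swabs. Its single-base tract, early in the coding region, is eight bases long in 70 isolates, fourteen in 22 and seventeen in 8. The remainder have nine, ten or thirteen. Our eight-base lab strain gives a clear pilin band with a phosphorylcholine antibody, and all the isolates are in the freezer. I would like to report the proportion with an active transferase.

A coding tract sets both the reading frame and part of the protein's sequence. Your fourteen- and seventeen-base alleles preserve the frame but add two and three amino acids. As little as one extra glycine can eliminate detectable modification, so the customary rule that in frame means ON could overcount by up to thirty isolates.

First, record frame and function separately, and subtract your proven length, eight, from every observed length. Where the difference is zero, predict ON, provided the rest of the gene matches the lab strain. Where it is not a multiple of three, predict OFF, since these frameshifts come too early to spare the enzyme.

Next, and most importantly, label fourteen and seventeen "in frame, function unresolved". Keep them out of the ON total, and leave them missing in any yes-or-no field.

For now, report a range whose lower end is the ON count over the total and whose upper end also includes the unresolved isolates. If all seventy match the reference, that is 70/200 to 100/200, or 35% to 50%.

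Then thaw several independent isolates of each unresolved length and blot them beside the lab strain and a frameshifted isolate. Resequence the tract from the very cultures you harvest, because it may have shifted. Use denatured samples or mass spectrometry, as nearby sugars can conceal phosphorylcholine from antibodies on intact cells. Probe for pilin too. Its expression can switch independently, and a blank lane without pilin says nothing about the transferase.

Finally, assign ON to a length that consistently gives modified pilin and OFF to one that consistently gives none, then update the proportion. If isolates with one allele disagree, inspect the rest of the pathway.

This sensitivity is documented for only one enzyme, and its mechanism is unknown. Either of your longer alleles may work, so each needs its own test.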